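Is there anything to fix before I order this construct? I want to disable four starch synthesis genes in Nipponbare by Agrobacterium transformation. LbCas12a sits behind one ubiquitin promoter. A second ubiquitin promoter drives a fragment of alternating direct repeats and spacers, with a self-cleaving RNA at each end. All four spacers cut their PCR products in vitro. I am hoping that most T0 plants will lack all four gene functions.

I would redesign the guide fragment. Cas12a can process what you describe, but that layout can leave most regenerated rice plants with an intact allele somewhere, despite the strong promoter. Cutting in a tube won't reveal this.

Keep your two Pol II cassettes, using maize ubiquitin for the guides. Put a hammerhead ribozyme before each crRNA and an HDV ribozyme after each, then link the four units by Golden Gate assembly. That combination can bring biallelic editing close to complete at four targets, whereas neither the separate promoter nor the individual ribozymes is enough alone.

Experience differs between labs, and the support comes from a few guide sets in rice cultured at 32 °C, so check it in your hands. Transform both layouts with identical spacers and regenerate at least 30 independent lines apiece. Sequence the amplicons, distinguishing biallelic sites from monoallelic, chimeric and unedited ones. Choose the layout with the larger fraction f of plants biallelic everywhere, and raise at least ln(0.05)/ln(1-f) lines in future for a 95% chance of getting one.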